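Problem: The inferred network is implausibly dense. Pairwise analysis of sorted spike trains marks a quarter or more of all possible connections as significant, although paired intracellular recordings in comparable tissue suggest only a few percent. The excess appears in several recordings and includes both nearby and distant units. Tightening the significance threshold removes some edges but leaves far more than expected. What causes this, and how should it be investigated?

The likeliest cause is shared activity. Bursts, oscillations and common input correlate unconnected neurons, even distant ones. If the null model assumes independent, steady firing, these correlations are truly significant, so a stricter threshold won't remove them.

Start by inspecting a few dozen cross-correlograms. Broad peaks around zero suggest shared drive, whereas narrow peaks offset by about 1 to 4 ms are plausible synapses. Retest using surrogates jittered within 10 to 20 ms windows, with false discovery rate control, and repeat with bursts excluded. A collapse in density supports shared drive as the cause.

If you use mutual information or transfer entropy, check how many edges have negative lagged correlations. Both reward a spike that predicts silence, which needn't involve any synapse. Keep only positive pairs as excitatory candidates, scanning lags first if delays vary, since the wrong lag can flip the sign.

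Next come indirect paths, which pairwise tests cannot separate from direct ones. Fit a regularised Poisson GLM including other units' spike histories and population activity, or use conditional transfer entropy. Finally, look for very sharp zero-lag peaks, which suggest duplicated units if nearby or electrical artefacts if widespread. Merge duplicates and remove artefact periods.

Validate the pipeline on a simulated bursting network with known wiring rather than tuning it to yield a few percent. If the excess persists, report it as functional connectivity, since unrecorded common input cannot be fully removed.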